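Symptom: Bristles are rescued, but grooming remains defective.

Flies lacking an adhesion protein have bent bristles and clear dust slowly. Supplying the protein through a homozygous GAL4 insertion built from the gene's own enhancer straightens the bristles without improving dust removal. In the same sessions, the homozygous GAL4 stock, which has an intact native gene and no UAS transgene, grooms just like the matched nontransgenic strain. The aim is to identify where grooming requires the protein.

Likely cause: The driver misses cells needed for grooming. An enhancer taken from the gene under study can conceal rescue if the construct impairs the behavior in otherwise normal flies. This stock grooms normally with the same two copies, so the ordinary interpretation stands.

Remedy: Stain for the native protein, identify expressing cells outside the GAL4 pattern, and repeat the rescue with drivers that reach them. Confirm any successful population by knockdown. If wider coverage does not help, review the isoform, the level and timing of expression, and the genetic background.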